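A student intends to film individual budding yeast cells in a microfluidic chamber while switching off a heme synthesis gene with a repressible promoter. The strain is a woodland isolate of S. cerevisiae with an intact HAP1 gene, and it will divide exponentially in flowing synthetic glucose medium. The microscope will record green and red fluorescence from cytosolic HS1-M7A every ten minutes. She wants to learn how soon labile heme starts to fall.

Question 1. Would a flat trace show that heme held steady?

No. M7A rests at 20-60% occupancy in S288C derivatives because their HAP1 is defective. Laboratory strains with functional Hap1 often give under 10% without lacking heme, though sometimes 40%. An almost empty sensor hides a decline. The pattern is not established for her isolate, so she must measure its baseline.

Question 2. What should she image first?

She should image M7A and HS1 in unrepressed cells on separate days, plus references for each at identical settings. Growth in 500 μM succinylacetone for 14-16 hours empties the sensors. Thirty minutes at 30 °C with 100 μg/ml digitonin, 1 mM ascorbate and 50 μM hemin, then a wash, fills them. With R as green/red, occupancy equals (R − R_empty)/(R_full − R_empty).

Question 3. Which sensor should she film?

She keeps M7A if its distance from both references exceeds replicate noise. If only HS1 is well loaded, it is promising but untested. She films with it after confirming that lower succinylacetone doses, which partly deplete heme, reduce its occupancy.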